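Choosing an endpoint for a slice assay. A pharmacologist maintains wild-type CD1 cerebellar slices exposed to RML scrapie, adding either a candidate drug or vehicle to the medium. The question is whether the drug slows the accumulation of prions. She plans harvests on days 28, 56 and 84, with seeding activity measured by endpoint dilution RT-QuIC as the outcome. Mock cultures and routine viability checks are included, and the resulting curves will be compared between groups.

This schedule is appropriate. Wild-type cultures must run for about 140–168 days when the outcome is neuronal or synaptic preservation, because such damage appears long after prions have built up. Here the outcome is accumulation itself, which proceeds at roughly tenfold every 11–12 days and levels off near week 11. The three harvests therefore span the informative period. She should proceed, comparing log10 seeding activity between drug and vehicle at each date and confirming that treated tissue remains viable. Lower values would support slower accumulation, which is the question she asked.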